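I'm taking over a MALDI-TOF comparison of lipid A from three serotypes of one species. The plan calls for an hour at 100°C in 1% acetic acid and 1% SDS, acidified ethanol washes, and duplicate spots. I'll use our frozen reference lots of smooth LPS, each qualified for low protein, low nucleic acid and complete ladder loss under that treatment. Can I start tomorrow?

Detergent spoiling the spectra would be most people's concern, but the ethanol washes remove it.

What catches my eye is three different strains on one protocol. A common setting can sell a candidate short if its needs lie elsewhere. In this assay, that would be a strain that resists cleavage, perhaps needing four times the acid, SDS and time, and leaves me analysing only a fraction of its lipid A.

That requires LPS to survive the hour, however. Each of these very lots loses its ladder under these very conditions, which is the evidence of complete cleavage. Stronger treatment would only risk damaging the lipid A. I'll start tomorrow, with 1% acid, 1% SDS and one hour for all three.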